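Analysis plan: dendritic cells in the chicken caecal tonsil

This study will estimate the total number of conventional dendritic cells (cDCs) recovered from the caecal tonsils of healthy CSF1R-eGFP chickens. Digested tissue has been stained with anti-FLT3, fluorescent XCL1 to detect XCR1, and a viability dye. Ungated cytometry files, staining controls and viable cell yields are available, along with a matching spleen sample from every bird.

Most analysts would begin with eGFP-positive events. In spleen, that omits around one cDC in five, because some are reporter-negative or low despite undiminished surface CSF1R. We will therefore plot FLT3 against XCR1 on all live singlets and multiply the FLT3-high XCR1-positive fraction by viable cell yield. Reporter expression will be described afterwards, without affecting inclusion. The splenic estimate has limited support and may not transfer to caecal tonsil, so we will revalidate the gates alongside each matching spleen and measure the reporter-negative share in every sample.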